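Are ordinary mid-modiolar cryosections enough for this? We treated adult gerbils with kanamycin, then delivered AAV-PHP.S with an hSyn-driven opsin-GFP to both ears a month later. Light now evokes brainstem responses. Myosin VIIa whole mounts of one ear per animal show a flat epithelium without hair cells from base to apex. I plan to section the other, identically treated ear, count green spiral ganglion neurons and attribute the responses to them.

The flat epithelium is what decides this. Where inner hair cells survive, this vector can label many of them despite hSyn, and thin sections sample them too sparsely to exclude a contribution. That is when thick slices perpendicular to the modiolus earn their effort. Your deafening has removed the row, so there is no such population to miss.

Go ahead with cryosections. Stain for GFP and parvalbumin, report total and positive neuron densities per turn against untreated animals, and interpret the responses as direct neuronal activation.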